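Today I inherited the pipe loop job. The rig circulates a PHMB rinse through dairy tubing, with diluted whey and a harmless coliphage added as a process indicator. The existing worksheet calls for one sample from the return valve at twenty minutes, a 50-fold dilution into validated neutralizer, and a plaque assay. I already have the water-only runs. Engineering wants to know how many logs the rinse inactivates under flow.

My first instinct is to divide the water titer by the treated titer and take the logarithm. But that assumes missing plaques mean dead phages. PHMB can stick live particles together, and ten stuck together would plate as one, handing me a false log. The neutralizer check never had phage in active PHMB, so it cannot reassure me.

The evidence is thin, and I don't know what pumping does to clumps. I need a time course: 0, 2, 10, 20 and 30 minutes, in three runs, handled identically. I'll plate successive tenfold dilutions past where I expect blanks, converting each with plaques × 50 ÷ (mL plated × dilution).

Then I have two questions. Does each dilution give roughly a tenth of the previous count? Do titers stay down, within the water runs' scatter? If either answer is repeatedly no, I'll tell engineering that I suspect aggregation and cannot quantify inactivation. The highest well-supported titer at twenty minutes or later becomes minimum survival. If both hold, I'll write "PFU reduction" and ask for electron micrographs, because durable clumps could still be hiding.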